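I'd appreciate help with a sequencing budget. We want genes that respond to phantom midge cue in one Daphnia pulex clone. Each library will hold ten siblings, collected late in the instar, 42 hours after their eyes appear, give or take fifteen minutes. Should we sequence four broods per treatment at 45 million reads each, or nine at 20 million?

Your timing fixes how long the animals have developed, but leaves open how far they have got. Near a sharp transition, those can differ enough to divide apparent replicates into distinct populations. Here some broods may be premolt while others are still on the way. If the stragglers are mostly cue-treated, genes that fall before molting will look induced, and four broods could leave you with just one comparable control.

Take nine. Even tightly timed broods can form molt sub-stages that dominate the cue response and divide unequally between treatments, so you need some to spare. Identify sub-stages from your expression clusters together with kkv and nvd1, both low after molting and high in premolt. Compare treatments only inside sub-stages where each is replicated. For the variation left over, take the first principal component of the markers' variance-stabilized counts as phase, and test `~ phase + treatment` against `~ phase`.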